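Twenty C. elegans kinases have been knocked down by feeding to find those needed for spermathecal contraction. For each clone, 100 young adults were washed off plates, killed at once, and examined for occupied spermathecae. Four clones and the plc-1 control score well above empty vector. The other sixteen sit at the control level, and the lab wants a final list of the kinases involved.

A list of just four kinases could omit real regulators. To see why, consider what produces the count:

Occupancy ≈ ovulations per minute per gonad arm × mean minutes spent in the spermatheca.

That residence time reflects every force on the embryo, possibly including body wall contractions during crawling. If those make up for a weak spermatheca, occupancy stays normal however many worms are counted. The same knockdown could fail most transits when held still.

It follows that the four should advance and the sixteen should be filmed without locomotion. Immobilize young adults with 0.05 µm polystyrene beads on 5% agarose, and record first ovulations at one frame per second until exit or for 30 minutes. Score unfinished transits as failures. Compare failures (Fisher's exact test) and timings against identically mounted controls, which should nearly always succeed.

If each animal fails with probability p, all n succeed with probability (1 − p)^n. Five movies therefore miss a 60% defect about 1% of the time. Film ten or more after any abnormality, and drop only kinases that pass both assays. Compensation is unproven and mounting sensitivity could also explain failures, so call new hits defective under immobilization.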